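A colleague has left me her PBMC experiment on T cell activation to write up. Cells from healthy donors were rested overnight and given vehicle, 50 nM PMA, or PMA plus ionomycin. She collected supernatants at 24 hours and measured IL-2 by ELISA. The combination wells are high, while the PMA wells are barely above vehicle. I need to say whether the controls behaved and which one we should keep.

PMA alone switches on NF-κB in essentially all T cells within 30 minutes. Blaming a weak response on absent ionomycin would therefore be a mistake if these were early IκBα or phospho-p65 measurements.

She measured secreted IL-2, however. Making IL-2 also depends on calcium-driven NFAT activity, which ionomycin provides, so low output with PMA alone is just what I should expect. I have no reason to suspect her stock. I'll compare each donor's wells with vehicle, report that the controls behaved, and keep PMA plus ionomycin as our positive control.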